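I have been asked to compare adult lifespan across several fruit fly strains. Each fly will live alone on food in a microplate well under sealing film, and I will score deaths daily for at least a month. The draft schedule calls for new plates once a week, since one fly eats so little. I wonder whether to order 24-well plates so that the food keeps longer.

Thinking it over, I should worry more about wetness. Moist food under film produces droplets that appear to kill flies accidentally, and strains differ in tolerance, so weekly changes could create a false ageing difference. Bigger wells do not help and may harm old flies. I will use 96-well plates and move every strain to fresh ones each Monday, Wednesday and Friday. Water is not proven to be the cause, so I will note wet or stuck bodies and watch whether mortality drops after each move.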